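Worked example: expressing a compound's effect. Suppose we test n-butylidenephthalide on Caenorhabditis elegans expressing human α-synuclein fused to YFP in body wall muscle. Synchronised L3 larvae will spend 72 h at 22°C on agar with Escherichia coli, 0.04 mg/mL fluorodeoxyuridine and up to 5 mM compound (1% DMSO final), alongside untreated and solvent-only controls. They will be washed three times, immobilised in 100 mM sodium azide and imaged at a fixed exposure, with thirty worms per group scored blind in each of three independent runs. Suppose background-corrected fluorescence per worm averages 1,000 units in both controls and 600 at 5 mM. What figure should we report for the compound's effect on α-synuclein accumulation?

I'd use the solvent-only group as the reference, and since it matches the untreated group, there is no DMSO effect to account for. The drop is 400 units out of 1,000.

Could 5 mM compound simply leave the worms underfed and smaller? To explain the whole drop through size, they would need about 40% less muscle, or to be roughly 16% smaller in every dimension. That would be apparent in the images, and nothing given suggests it. The concentration in the agar also doesn't imply toxicity, because worms usually take up only a small part of an external dose. I can confirm body size from the same images, but I have no grounds for discounting the figure.

I also wonder about azide, since YFP dims when cells acidify. All groups receive the same treatment, however, so with comparable time before imaging, proportional dimming should cancel in the ratio.

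I would report a 40% reduction in α-synuclein accumulation at 5 mM relative to the solvent control, measured as α-synuclein–YFP fluorescence per worm. That figure describes the overall level of the fusion protein and does not separately measure aggregation or clearance.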